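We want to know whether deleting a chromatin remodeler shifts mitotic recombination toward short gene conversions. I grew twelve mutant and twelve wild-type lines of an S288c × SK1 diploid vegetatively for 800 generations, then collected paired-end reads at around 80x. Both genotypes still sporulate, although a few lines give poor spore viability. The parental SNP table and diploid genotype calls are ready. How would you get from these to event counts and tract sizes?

Most people would start by labeling any two or three adjacent homozygous SNPs a conversion. That would fill your most interesting category with your least reliable calls. Misaligned reads can affect several neighbors at once, and deep coverage, unique mapping and indel realignment do not guarantee correct diploid genotypes.

Using ancestrally heterozygous sites callable in all 24 lines, identify same-parent runs and screen their depth for copy loss. Require ten SNPs per run before joining nearby runs. Give anything smaller no mechanism and no place in the totals.

That threshold has a narrow evidence base, so test it by sequencing a full tetrad from several lines of each genotype. A call holds if the spores segregate 4:0 and fails if they segregate 2:2 or 3:1. Tabulate the failure fraction by SNP count, and take the lowest threshold that leaves no failures. Use it for the lines with poor spore viability too.

Because your hypothesis concerns short conversions, the filtered totals cannot settle it. Confirm short candidates through spores or Sanger sequencing, and compare those separately.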